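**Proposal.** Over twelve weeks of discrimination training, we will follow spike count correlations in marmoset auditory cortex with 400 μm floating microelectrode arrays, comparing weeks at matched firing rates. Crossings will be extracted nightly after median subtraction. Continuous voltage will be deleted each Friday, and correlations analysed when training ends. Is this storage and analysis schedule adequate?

**Review.** Changing firing rates would be the obvious criticism, but your matching deals with it. I am more troubled by reducing interdependent signals to timestamps and discarding the originals. Noise common to several inputs can trigger them simultaneously, and timestamps lack the information needed to undo that.

Shared background voltage would bias your correlations upward. If it subsided as the implant settled, you could report a learning effect, with nothing left to reanalyse.

In macaques, this inflation can survive both median subtraction and your spacing, behind normal waveforms. Whether your arrays share the problem needs testing, so look every week for above-chance coincidences within ±0.5 ms. Keep the voltage, and add cross-channel whitening to the nightly job, ahead of thresholding. Have it identify events above 3σ after a first ZCA pass, exclude them from the covariance, rewhiten the complete file and detect from a starting threshold of −6σ. Delete nothing until coincidences are near chance with rates and waveforms preserved.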